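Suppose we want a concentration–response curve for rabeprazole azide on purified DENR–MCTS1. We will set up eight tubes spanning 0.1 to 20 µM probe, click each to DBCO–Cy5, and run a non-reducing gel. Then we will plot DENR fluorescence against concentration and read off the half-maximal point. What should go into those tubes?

With only protein, probe and dye, you'll be drawing boxes around faint, fuzzy DENR bands, with some fluorescence sitting on MCTS1. That is poor material for a curve.

So put N-ethylmaleimide, NEM, in with the probe, at 1 mM or more and equal across tubes. You'd expect a thiol blocker to compete, wouldn't you? But cysteines holding zinc largely escape NEM and still catch this probe. DENR comes out brighter and tighter, although that is a visual judgement with no number attached.

Label for 10 minutes at room temperature, then click with 1 µM dye for 2 hours. Match the timing, because NEM releases zinc as it sits. Before the full series, take 2 µM probe and compare NEM before, alongside, immediately after and omitted, each with a dye-only lane.

Is early addition sure to give you the best curve? No. It improves on leaving NEM out, but a prompt quench might do just as well. If your early lanes are stronger and cleaner, titrate with NEM present. Otherwise, quench each tube the moment labelling ends.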